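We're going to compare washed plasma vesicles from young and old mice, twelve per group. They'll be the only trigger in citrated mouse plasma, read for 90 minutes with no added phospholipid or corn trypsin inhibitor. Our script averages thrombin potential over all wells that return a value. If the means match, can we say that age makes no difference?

Not yet, because a sample has to beat an inhibitor before it can enter your average. Weak ones may do so too late to be scored, and two unequal groups look alike when only their strongest members count. If young mice have weaker vesicles, tissue factor pathway inhibitor (TFPI) could leave more of their curves unfinished, raising their mean and hiding an age effect.

With human material, dropping those additives still leaves weak curves incomplete and erratic until TFPI is blocked. For mice that needs checking, so count unfinished curves in a pilot. If they occur, preincubate the plasma for 15 minutes at 37°C with antibodies that inhibit mouse TFPI, titrating the dose afresh. Collect that plasma with plasticware selected for low contact activation. Interpret matching means only when the weakest samples finish and treated blanks remain flat.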